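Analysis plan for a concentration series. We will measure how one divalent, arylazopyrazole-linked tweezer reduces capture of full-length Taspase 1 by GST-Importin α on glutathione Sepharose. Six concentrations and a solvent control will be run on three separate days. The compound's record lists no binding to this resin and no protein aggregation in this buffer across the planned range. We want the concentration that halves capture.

Pull-down bands arise from prey that remains on the beads after washing, so they track binding to the bait as long as the added compound neither binds the resin nor aggregates protein. Most divalent arylazopyrazole tweezers do stick to glutathione Sepharose. Their pull-downs are uninterpretable, and they are better screened by anisotropy in solution. Our only compound is already known to do neither under these conditions, so its bands can be read normally.

Taspase 1 will be preincubated with tweezer for a fixed time before it meets the bait, with solvent held equal in all tubes. Bands will be quantified within the linear range of detection. We will subtract the GST-only background, correct for bait loading, and express each value as a percentage of that day's solvent control.

An inhibition curve will be fitted against log concentration for each day, and the half-maximal concentration will be reported with a confidence interval across days. The pull-down will stand as the primary assay, and a concentration-dependent loss of prey will be taken as inhibition of full-length binding in vitro.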